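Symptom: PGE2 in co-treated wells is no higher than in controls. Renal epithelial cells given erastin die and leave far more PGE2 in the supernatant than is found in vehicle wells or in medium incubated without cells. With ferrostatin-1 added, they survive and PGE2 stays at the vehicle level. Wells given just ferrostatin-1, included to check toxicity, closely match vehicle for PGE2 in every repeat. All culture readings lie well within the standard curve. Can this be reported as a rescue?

Most people would compare co-treatment with erastin and with vehicle and call this a rescue, and here that is correct. The reading fails when ferrostatin-1 lowers prostaglandin release from healthy cells, because a reduced baseline can hide a continuing response to the inducer. Your toxicity wells show that the baseline has not moved. Make the usual comparisons on log concentrations, give confidence intervals, and report that ferrostatin-1 blocked the rise in PGE2. Show the toxicity wells in the same figure.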